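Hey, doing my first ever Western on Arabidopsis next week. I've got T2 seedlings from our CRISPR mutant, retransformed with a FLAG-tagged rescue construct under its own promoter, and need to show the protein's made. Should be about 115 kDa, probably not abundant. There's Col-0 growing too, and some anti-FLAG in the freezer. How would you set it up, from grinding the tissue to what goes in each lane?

I'd extract directly into SDS buffer, which limits degradation, and compare two or three independent lines with Col-0.

1. Harvest about 100 mg of 7 to 10 day seedlings per line. T2s segregate, so pool marker-positive ones.
2. Grind to powder in liquid nitrogen. Before it thaws, add 200 µL of 2x Laemmli with 100 mM DTT and vortex.
3. Heat at 70°C for 10 minutes, spin at full speed for 10 minutes and keep the supernatant.
4. Load an 8% gel with ladder, then 20 µL each of Col-0, the untransformed mutant if available, and your rescue lines. Add a little of any known FLAG-positive sample at the far end.
5. Wet transfer to methanol-activated PVDF overnight at 30 V in the cold, using 10% methanol. Photograph a Ponceau stain to show loading.
6. Block for an hour in 5% milk in TBST, then incubate with anti-FLAG, typically 1:1,000, overnight at 4°C.
7. Wash three times for 10 minutes, add matching HRP secondary at 1:10,000 for an hour, wash again and develop with sensitive ECL.

You want a band near 115 kDa that's absent from Col-0 and the untransformed mutant, since anti-FLAG also recognises some plant proteins. If your mutant still carries Cas9, check the vector map, as a FLAG-tagged version can add its own band near 160 to 170 kDa and possibly smaller fragments. If only the positive control shows up, enrich with FLAG beads from about a gram of tissue in nondenaturing buffer with protease inhibitors.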